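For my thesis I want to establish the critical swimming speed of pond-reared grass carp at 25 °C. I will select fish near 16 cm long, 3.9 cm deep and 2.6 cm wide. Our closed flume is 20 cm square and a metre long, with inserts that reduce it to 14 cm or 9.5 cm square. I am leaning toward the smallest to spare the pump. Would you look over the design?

Take the inserts out. Your fish have a frontal area of π × 3.9 × 2.6 / 4, about 8 cm², so they block nearly 9% of the smallest section and 2% of the full one. Expect the smallest to cost you close to a quarter of the speed, although it meets the traditional 10% criterion. This happens even when the section is twice as wide as the tail's sweep, and applying Bell–Terhune wins back only about a fifth. Whether confinement itself or disturbed flow from inserts is responsible remains unsettled.

Straighten and calibrate the flow in the open section, and check that the pump can drive it fast enough to tire your best swimmers. It will need roughly four and a half times the discharge.

If that is too demanding for every trial, evaluate the 14 cm insert, at about 4%. Assign size-matched fish by lot to it or the open section, calibrating each and keeping temperature and speed steps identical. Decide beforehand how large a difference would matter. If the confidence interval for corrected speeds excludes that much, use the insert with the correction. If the answer is unclear, swim more fish. If the insert is plainly slower, finish the thesis at 20 cm.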